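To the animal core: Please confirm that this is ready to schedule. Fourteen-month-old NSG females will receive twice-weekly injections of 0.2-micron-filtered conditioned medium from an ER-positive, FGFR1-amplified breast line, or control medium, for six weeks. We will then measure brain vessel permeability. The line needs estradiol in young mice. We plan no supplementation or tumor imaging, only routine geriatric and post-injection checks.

Thank you for the request. We look closely whenever a line characterized in one host is paired with another, since its growth requirements may not carry over. In particular, aged mice can develop brain and body metastases from such lines without estradiol, even after ovariectomy, for reasons unknown. Withholding hormone would therefore not justify omitting tumor monitoring.

Those metastases have to start from living cancer cells, though, and your mice will receive none. The filter removes cells from the medium, leaving nothing that could seed a tumor at any host age. Your routine checks are appropriate, and we can schedule the study as written.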